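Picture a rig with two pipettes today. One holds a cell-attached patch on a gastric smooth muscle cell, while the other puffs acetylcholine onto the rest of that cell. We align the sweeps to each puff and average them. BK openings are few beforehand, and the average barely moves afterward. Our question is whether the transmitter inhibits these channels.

Hold calcium high before you puff. Put 1 µM ionomycin in both the calcium-containing bath and the puffer solution, await steady activity, and then apply acetylcholine. Inhibition is one minus the ratio of activity during application to plateau activity.

Otherwise, acetylcholine's calcium rise can offset inhibition, and you have few openings to lose. Ionomycin addresses both problems while sparing calcium-dependent signaling that chelation might disable. Evidence is limited, so puff vehicle too, and confirm by imaging that calcium climbs no further. Your answer applies to imposed high calcium.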